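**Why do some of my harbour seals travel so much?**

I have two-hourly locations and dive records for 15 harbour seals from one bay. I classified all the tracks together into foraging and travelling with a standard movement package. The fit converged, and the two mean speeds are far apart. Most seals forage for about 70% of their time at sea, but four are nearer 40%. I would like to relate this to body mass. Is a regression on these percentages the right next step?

**Best answer**

Seals can search at more than one scale, circling tightly on a patch and roaming loosely around it. A two-state model has to divide that roaming between its categories, so your four travellers may just be wider searchers. Convergence and distinct means do not exclude this.

Hold the regression until you have compared your fit with a pooled hidden Markov model containing focused search, broad search and transit. In both, fix non-diving intervals and location gaps over six hours as separate known states. Use gamma steps, wrapped Cauchy angles centred on zero and roughly 25 random starts.

Then map both decodings, starting with those four seals. Do winding stretches formerly called travel move into the middle state, leaving only quick, straight transits? Do seals mostly reach focused search through that state? If so, keep it. If it is scattered incoherently, stay with two, even if BIC prefers three.

Finally, add focused and broad search for each seal and see whether the gap remains. Without independent evidence of feeding, both count only as putative foraging.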